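At least one GH62 arabinofuranosidase leaves single α-1,3-arabinoses in place when they sit on consecutive xyloses, even after a day's digestion, although it removes isolated ones. At least one GH51 removes both kinds. This happens in short xylanase fragments of alkali-treated grass xylan, whether the pair is internal or starts at the non-reducing end. It also happens in at least one fragment with 4-O-methylglucuronic acid on the next xylose towards the reducing end, but not in one with a bare xylose in between. Results differ between labs, so check your own enzymes.

If you predict digestion from linkage alone, you expect GH62 to remove all these arabinoses, and you risk undercounting them or mistaking them for another side chain. The neighbouring decoration is the likely explanation for the resistance. A steric block is possible but unproven, and this particular enzyme could instead just work slowly at crowded sites.

1. By default, digest separate aliquots with GH62 and GH51, each at 2 μM for 24 h at 21 °C, alongside a no-enzyme control. Do not rule out arabinose from GH62 resistance alone.

2. Before inferring spacing, run these digests on a mixture of known fragments with adjacent and isolated arabinoses, such as XA3A3X and XA3XX (X is bare xylose and A3 is arabinose-bearing xylose). Follow each starting peak, since both fragments yield xylotetraose. If GH62 leaves only the adjacent pair and GH51 digests both fragments, try crowding as your first interpretation of unknowns that only GH51 cleaves. Otherwise, do not infer spacing from those enzymes under those conditions.

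3. Confirm assignments independently. One workable approach is to match the debranched product to a linear standard and locate the side chains by tandem mass spectrometry, using NMR if ambiguity remains.

4. If a fragment resists both enzymes, consider arabinose capped by xylose, which neither removes. A workable test is a GH3 xylosidase that removes such caps, such as CgGH3 at 2 μM for 24 h at 21 °C. A negative result does not rule out a capping sugar.

The pattern is unproven for other GH62 and GH51 enzymes, for intact or esterified xylan, and for an acid neighbour that is unmethylated or on the non-reducing side. In those cases, allow for incomplete debranching and run the check on material resembling your samples. Use GH51 alongside GH62, and predict digestion from an arabinose's neighbours only once your own enzymes show the difference.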